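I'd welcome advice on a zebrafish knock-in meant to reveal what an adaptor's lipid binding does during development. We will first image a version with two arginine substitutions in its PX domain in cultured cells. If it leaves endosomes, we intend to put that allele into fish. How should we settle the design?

Lost localisation can reflect a lost protein partner. In human TKS5, R42A removes lipid-strip binding yet keeps MT1-MMP association and most endosomal recruitment when MT1-MMP is overexpressed. R93A keeps most strip binding but loses the other two. Your adaptor may differ, but a similarly mixed allele would make the fish phenotype ambiguous.

Before editing, compare wild type, each single substitution and the pair for lipid binding, candidate-partner co-immunoprecipitation and localisation. Knock in an allele that loses lipid binding and keeps its associations, even if it stays largely endosomal. If none does, postpone the line.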